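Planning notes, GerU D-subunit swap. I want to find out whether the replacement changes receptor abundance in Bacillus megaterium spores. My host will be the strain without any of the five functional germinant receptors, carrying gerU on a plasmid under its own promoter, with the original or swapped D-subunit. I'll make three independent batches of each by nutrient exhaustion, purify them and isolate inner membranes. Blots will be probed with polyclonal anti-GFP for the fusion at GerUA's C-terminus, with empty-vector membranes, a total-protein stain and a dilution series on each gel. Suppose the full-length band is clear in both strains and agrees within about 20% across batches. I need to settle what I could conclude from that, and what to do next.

Let's imagine we report unchanged abundance and later turn out to be wrong. Where could that have happened? The empty vector establishes the band's identity, the dilution series checks that we're in the responsive range, and the protein stain checks loading. Scoring the full-length band also keeps free GFP out of the measurement.

What those controls can't see is the step from GerUA to the whole receptor. GerUA could persist in the membrane while a partner is lost or assembly suffers. To overturn an abundance conclusion, the swap would have to remove a substantial share of the B or C subunit while sparing A. Receptor subunits tend to depend on one another for stability, and we have no other functional receptors to supply substitute partners, so GerUA is a reasonable proxy. We just shouldn't claim to have measured assembly or activity.

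Going further back, could plasmid dosage or membrane recovery conceal a real difference? To hide a twofold drop, either would have to favour the swapped strain by about twofold in all three batches. With the same host, backbone, promoter and preparation, and with loading normalised, such neat compensation is unlikely. Erratic plasmid loss or extraction would more probably show up as scatter, and we see little.

So, taking the 20% agreement to hold between strains as well as among batches, we can conclude that the swap causes no substantial change in inner-membrane GerUA-GFP, and by reasonable inference in receptor abundance. A twofold change would have been apparent, while a shift of roughly 20–30% could escape us. We should report the normalised swapped-to-original ratio with its interval, then compare germination rate and extent in these batches across concentrations of GerU germinants such as glucose and proline, using identical heat activation. A marked difference there would point to altered receptor function or assembly rather than the amount made.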